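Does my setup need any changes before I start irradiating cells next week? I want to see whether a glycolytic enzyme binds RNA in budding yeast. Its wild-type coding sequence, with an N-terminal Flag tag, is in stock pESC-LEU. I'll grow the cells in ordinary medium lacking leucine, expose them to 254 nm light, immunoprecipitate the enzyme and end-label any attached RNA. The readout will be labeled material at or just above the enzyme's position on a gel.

Your vector is fine as it is. The concern with pESC-LEU arises when Bpa must be inserted at an amber codon, where bench experience, though no documented comparison, says that its leucine tRNA gene greatly reduces incorporation in yeast. You are expressing a wild-type protein, and 254 nm light cross-links it by exciting the RNA's own bases. Your experiment has no Bpa incorporation step to impair. Induce with galactose, irradiate, immunoprecipitate, trim the RNA and label it, with your usual unirradiated and untagged controls. Go ahead next week with the plasmid you have.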